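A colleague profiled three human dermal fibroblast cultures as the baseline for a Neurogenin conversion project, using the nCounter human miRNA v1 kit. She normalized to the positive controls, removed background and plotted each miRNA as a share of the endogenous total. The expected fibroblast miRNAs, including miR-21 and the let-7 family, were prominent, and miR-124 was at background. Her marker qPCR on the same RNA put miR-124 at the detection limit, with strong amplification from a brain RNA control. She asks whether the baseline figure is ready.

Keep the figure as she calculated it. A background reading for miR-124 on the v1 kit matters when the sample actually contains a lot of it, as induced neurons can. The total is then too small, and every other miRNA receives too large a share. Here, qPCR on the same RNA shows that miR-124 is scarce, and the brain control shows that the qPCR assay works. The miRNAs expected in fibroblasts are also accounted for.

Omitting a fraction f of the pool raises the remaining shares by a factor of 1/(1 − f). With f close to zero, that factor is essentially one, so there is no reason to replace any reading. Positive-control normalization, background removal and division by the endogenous total are appropriate for these samples.

She should show the variation among the three cultures, give the kit version and background threshold in the legend, and describe the values as shares of detected miRNA counts. This approval covers the fibroblast baseline. When she profiles the converted cells, she should keep miR-124 in her marker qPCR and judge those samples on their own results.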